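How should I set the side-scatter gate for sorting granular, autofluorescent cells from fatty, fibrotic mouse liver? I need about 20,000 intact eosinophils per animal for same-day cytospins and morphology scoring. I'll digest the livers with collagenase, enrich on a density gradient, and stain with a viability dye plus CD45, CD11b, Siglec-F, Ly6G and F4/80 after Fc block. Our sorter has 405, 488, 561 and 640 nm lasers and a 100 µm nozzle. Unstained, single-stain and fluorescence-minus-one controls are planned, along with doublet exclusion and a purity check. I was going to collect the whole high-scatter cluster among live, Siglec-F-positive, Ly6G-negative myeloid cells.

High side scatter marks eosinophils well in blood and marrow because little else there is so granular. A fatty, fibrotic liver digest takes that advantage away, since lipid-laden macrophages, stellate cells, hepatocyte fragments and matrix debris can all scatter strongly and fluoresce. If scatter had to establish identity here, I would distrust it. But it is being applied after several other gates, so what matters is what survives those.

Stellate cells and hepatocyte material should largely be lost on the gradient or fail the viability and CD45 gates. Neutrophils, including any that acquire Siglec-F in inflamed tissue, are removed by Ly6G. Alveolar macrophages make Siglec-F ambiguous in lung, but liver has no comparable resident population that stains brightly. The more plausible intruder is a macrophage whose autofluorescence mimics Siglec-F staining. The unstained and fluorescence-minus-one controls will show where that background lies, and F4/80 helps distinguish bright Kupffer cells from eosinophils, which are typically intermediate. Eosinophils stuck to macrophages are addressed by doublet exclusion, and any remaining contaminants should be recognizable on the cytospins.

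Could the gate lose the cells of interest? Heavily degranulated eosinophils may scatter less, which would matter if the aim were to measure degranulation across the entire tissue population. The stated need is intact eosinophils, though, and taking the whole cluster retains their range of granularity. Trimming it to the brightest core would cost yield and select on the very morphology being scored. Reaching 20,000 will depend on each liver and its digestion, and a tighter gate could only make that harder. The 100 µm nozzle is suitably gentle for cells this size, and same-day slides limit deterioration.

I would go ahead as you planned. Display side scatter against Siglec-F within the live, single, CD45-positive, CD11b-positive, Ly6G-negative cells, with the whole population on scale, and draw a generous gate around the entire high-scatter cluster, placing its lower edge in the trough beneath it.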